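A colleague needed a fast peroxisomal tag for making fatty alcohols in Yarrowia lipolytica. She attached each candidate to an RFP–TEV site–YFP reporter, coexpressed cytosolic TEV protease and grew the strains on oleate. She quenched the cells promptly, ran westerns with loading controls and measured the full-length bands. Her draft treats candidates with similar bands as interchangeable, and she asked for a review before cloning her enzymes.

Calling those tags interchangeable could mean discarding one that imports ten times more reporter. The draft assumes that cleavage ends at the peroxisomal membrane, yet this organelle admits folded proteins with their partners. Protease probably enters on the reporter and cuts it there, long before quenching. Direct proof of entry is lacking, but she can test her conclusion with the existing strains.

She should follow RFP, which remains peroxisomal even when cut after import. That requires live confocal images taken with identical, unsaturated settings, at a common protease level that leaves red signal in both compartments. With YFP defining the organelles and background removed, B is mean RFP inside divided by mean RFP in the cytosol.

The approximate fraction imported is then f = Bv/(Bv + 1 − v), and the largest value identifies the fastest candidate. Oleate changes peroxisome abundance, so she must determine the volume share v herself by multiplying mean peroxisome volume by number per unit cell volume. A protease-free control should show punctate RFP, confirming that import is not saturated.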